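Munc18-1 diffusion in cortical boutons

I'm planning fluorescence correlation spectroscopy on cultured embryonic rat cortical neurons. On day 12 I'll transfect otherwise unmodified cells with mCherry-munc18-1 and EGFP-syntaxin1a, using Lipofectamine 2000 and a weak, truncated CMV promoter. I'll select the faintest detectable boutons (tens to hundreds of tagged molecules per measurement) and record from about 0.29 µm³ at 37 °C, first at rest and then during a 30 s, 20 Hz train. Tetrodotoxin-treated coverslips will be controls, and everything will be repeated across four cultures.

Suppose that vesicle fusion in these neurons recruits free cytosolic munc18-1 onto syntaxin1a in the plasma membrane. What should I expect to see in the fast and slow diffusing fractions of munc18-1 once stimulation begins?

Correlation spectroscopy separates molecules by how long their fluorescence fluctuations last. Free mCherry-munc18-1 should diffuse at very roughly several to ten µm²/s in a bouton, whereas munc18-1 attached to syntaxin1a moves with its membrane partner, at a few tenths of a µm²/s or less. That gap is wide enough to fit as two components, whose relative amplitudes estimate the free and bound shares if the molecules are similarly bright.

The neurons still contain their own unlabelled munc18-1 and syntaxin1a, so it is worth asking whether these would hide the change. Tagged munc18-1 at low levels acts as a tracer, mixing with the native pool and being recruited in about the same proportion. It also slows down whether its syntaxin partner is tagged or not. Native protein will dilute red–green cross-correlation, but it will not remove the shift in the mCherry autocorrelation. Choosing faint boutons helps, because it limits the excess free protein that could dilute the response and keeps fluctuations large enough to measure.

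The detection volume covers much of a bouton, so confinement will influence the fitted diffusion times. Comparing each bouton with its own resting record keeps that geometry largely constant. Tetrodotoxin blocks the action potentials while leaving the applied field and illumination the same, so those coverslips should show little change.

Once stimulation begins, expect the fast fraction of munc18-1 to fall and the slow fraction to rise by a corresponding amount. The two characteristic diffusion times should stay roughly the same, with the slow one resembling that of EGFP-syntaxin1a. The overall correlation curve will therefore shift towards longer lag times, and a single-component fit will give a lower apparent diffusion coefficient. The size of the shift will depend on how much of the free pool is recruited.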